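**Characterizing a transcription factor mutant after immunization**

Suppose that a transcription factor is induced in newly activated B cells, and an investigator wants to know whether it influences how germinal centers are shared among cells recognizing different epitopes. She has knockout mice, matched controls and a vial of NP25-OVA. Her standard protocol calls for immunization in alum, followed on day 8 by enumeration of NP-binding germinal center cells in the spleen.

Competition is measurable only when competitors coexist. NP25-OVA favors hapten-specific cells so overwhelmingly that a mutant with exaggerated dominance may look normal. The investigator should therefore reduce the loading to roughly 3 and 9 NP per OVA, verifying in wild-type mice that these favor OVA and NP respectively without eliminating either population. She should stain for both specificities and compare genotypes using each animal's ratio of the normally leading population to the trailing one. If the factor restrains dominance, its deletion will favor OVA at the lower loading and NP at the higher.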